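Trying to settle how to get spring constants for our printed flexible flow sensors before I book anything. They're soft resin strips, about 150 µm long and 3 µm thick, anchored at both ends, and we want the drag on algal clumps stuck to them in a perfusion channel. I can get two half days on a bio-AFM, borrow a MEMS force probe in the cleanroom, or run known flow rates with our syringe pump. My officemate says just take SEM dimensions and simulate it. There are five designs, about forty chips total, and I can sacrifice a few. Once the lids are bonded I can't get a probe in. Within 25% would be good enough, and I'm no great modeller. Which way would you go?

I'd use the bio-AFM in liquid on unbonded chips, then check a few with the syringe pump after bonding. Simulation alone is unlikely to get within 25%, because the printed resin's modulus can be out by twofold, and a 10% thickness error adds about 30%. Shrinkage may also tension strips anchored at both ends, making them several times stiffer than a model without prestress predicts.

- Use the first half day to establish the method and measure three strips per design. Use the second for other chips and print batches. If they agree within about 15%, use one value per design.
- Soak the chips overnight and measure in your medium at working temperature. Immersion alone can make slender IP-PDMS beams several times softer, so don't rely on dry values, though your resin may change less. Give the chips any heat or plasma treatment that bonding involves first.
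- Choose a cantilever about as stiff as the wet strips. Bringing roughly 0.03, 0.3 and 3 N/m probes covers a wide range. Calibrate sensitivity on bare glass in liquid, then do a thermal tune.
- Press at midspan at about 1 µm/s, and on supported resin to estimate indentation. Subtract cantilever bending and indentation from the travel, and the slope of force against the remaining displacement is your spring constant.
- Cover the deflections you expect in use, since these strips can stiffen as deflection approaches their thickness. If they do, use the measured curve, as corrections for untensioned strips exaggerate stiffening in taut ones. Hold one load for a minute to check creep.

Before booking, check which way the flow bends the strips. The AFM pushes vertically, so if they deflect sideways, the MEMS probe is the better choice, provided it can push that way, resolve the force and work wet. Otherwise, mount a spare chip with strips near its edge at 90° in the AFM bath.

After bonding, record deflection of clean strips at four or five flow rates. This reveals outliers and lets you compare untested chips with calibrated ones. It is also your fallback calibration, although turning flow into force needs some modelling help.

In the experiments, subtract the bare strip's deflection at the same flow as a first approximation, and favour clumps near the middle. A strip loaded a quarter of the way along is about 2.4 times stiffer at that point, or less if it is under tension.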